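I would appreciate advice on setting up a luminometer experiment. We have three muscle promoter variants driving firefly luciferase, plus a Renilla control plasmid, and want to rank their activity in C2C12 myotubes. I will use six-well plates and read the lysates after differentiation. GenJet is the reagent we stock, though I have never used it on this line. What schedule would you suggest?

Grow the myoblasts to around 95% confluence and transfect them in their wells. Skip the manufacturer's suspension step, because it leaves cells fusing badly. Renilla normalization cannot correct for muscle promoters staying quiet in poorly differentiated cultures.

1. For each well, let 2 µg total DNA and 8 µL GenJet stand in 200 µL serum-free DMEM for 15 minutes at room temperature.
2. Aspirate the well, add 200 µL plain DMEM to keep it wet, and distribute the complexes over it.
3. Give the plate 20 minutes at 37°C, then add 2 mL warm growth medium per well.
4. Wash with PBS 3.5 hours later. Switch to DMEM supplemented with 2% horse serum, 1 µM insulin, 25 mM HEPES, and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic.
5. Refresh daily, and confirm comparable fusion across wells before comparing firefly-to-Renilla ratios.

Day 7 is a reasonable harvest for a myosin fragment, but is not established for your reporters. Read spare wells on several days to choose your endpoint.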